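# Testing local CAR T cells against minimal residual tumor

## Control T cells clear tumors too

When human T cells are injected locally against a small tumor remnant in immunodeficient mice, the negative control can itself clear it. After near-total (about 90–95%) resection of subcutaneous U87-derived glioblastoma in NSG mice, unexpanded donor T cells without a chimeric antigen receptor (CAR) clear most or all tumors within about a month. Responding mice develop graft-versus-host disease, which is sometimes lethal. These mock cells barely kill in standard cocultures, so those assays give no warning.

One-month remission therefore leaves almost no room to show CAR benefit. An active CAR can look useless beside mock cells, and an inactive one can look curative beside saline.

The cause is unknown. One possibility is the very high local ratio of T cells to tumor cells, and another is donor recognition of mismatched tumor HLA.

## Expand the cells and measure early

Activate and expand both CAR and control preparations. About five days works, with CAR mRNA delivered the day before injection. This reduces background remission only partly: expanded controls still clear roughly half of tumors.

Early tumor burden is a workable way to distinguish CAR activity from this background. Injected at surgery (day 0) and on day 5, expanded cells transiently expressing three tumor-targeting mRNA CARs shrink tumors during days 2–8, whereas control regressions begin around day 8. Image repeatedly over this period and compare log bioluminescence against same-donor mock and irrelevant-CAR cells.

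That window isn't established for other CARs, unexpanded cells or single doses, and lentiviral CAR remissions can take five weeks to begin. Keep following the mice, because later imaging captures relapses and delayed responses, and can still show a benefit of expanded CAR cells.

## Where background clearance matters

After resection of aggressive intracranial Ge518 glioblastoma, expanded mock cells produce no remissions, and survival does reveal CAR benefit. Removing only 70–75% of a subcutaneous tumor does not rescue the remission endpoint, since tumors then grow despite one dose of mock or mRNA CAR cells. Background clearance isn't established for other tumor lines, systemic delivery or immunocompetent hosts.

To check your own model, randomize mice with matched residual tumor to saline or mock cells, using your intended donor, preparation and dose, and image through your planned endpoint. Frequent clearance with mock cells but not saline shows that CAR-independent activity affects that endpoint.

By default, expect substantial mock clearance after near-total subcutaneous resection and local injection. For mRNA CARs, start with two doses of expanded cells, compare tumor burden against same-donor mock cells during days 2–8, and record late outcomes too.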